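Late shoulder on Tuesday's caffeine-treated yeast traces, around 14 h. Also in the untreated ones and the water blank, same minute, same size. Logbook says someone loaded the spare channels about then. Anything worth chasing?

No, that is almost certainly the disturbance from loading the spare channels. The water blank has no yeast in it, and a feature with the same timing and size in every ampoule comes from the instrument. Inserting cooler ampoules briefly upsets the shared heat sink, and the logbook entry fits.

Mark it as a loading artefact and exclude that stretch from all traces when fitting rates or picking peaks, usually 30 to 60 minutes, until the blank is back at baseline. For total heat, subtract the blank or interpolate across the gap. If the blank settled at its previous level, the rest of the run is fine to use, and there is no need to repeat it.

For future runs, load all the channels together, or leave a note on the instrument asking people to wait until yours has finished.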